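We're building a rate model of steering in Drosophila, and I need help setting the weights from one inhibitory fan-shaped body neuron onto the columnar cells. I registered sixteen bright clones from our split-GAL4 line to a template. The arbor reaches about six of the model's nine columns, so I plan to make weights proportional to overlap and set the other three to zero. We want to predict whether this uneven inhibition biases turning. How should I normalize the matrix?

Settle those three zeros first, because they could create the turning bias by themselves. A split-GAL4 line can apparently truncate arbors, and sixteen bright clones from one line would share that fault. If the neuron normally spans the layer, you would be deleting a third of its reach.

1. Measure arbor width over layer width for known types in your line, including those in multicell brains. Compare with the same types in other lines. Shortening of several types only in yours implicates the driver.
2. Locate your neuron in a connectome from another genotype, or with a driver sharing neither hemidriver under the same reporter and protocol. Recognize it by soma, tract and other arbors.
3. Keep the zeros if that source reproduces the gap. Use all nine columns if it shows a full arbor.
4. If you cannot confirm either, run both versions with the same weight per unit of overlap. Report a bias that appears only with partial coverage as conditional on unconfirmed anatomy.

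Support for this effect is qualitative and its cause is untested, so there is no standard correction factor to apply.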